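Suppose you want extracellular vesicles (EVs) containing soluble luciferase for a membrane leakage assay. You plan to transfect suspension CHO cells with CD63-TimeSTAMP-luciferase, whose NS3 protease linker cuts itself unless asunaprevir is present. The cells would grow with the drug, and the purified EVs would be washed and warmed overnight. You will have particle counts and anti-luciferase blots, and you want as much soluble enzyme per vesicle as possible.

**1. Which assumption puts this preparation at risk?**

The plan assumes that the linker will start cutting once the drug is washed away. For CD63-TimeSTAMP-Cre in Expi293F cells, it does not. EVs produced with asunaprevir hold full-length fusion and almost no free Cre, and days of warming release no more. Drug-free production does give free Cre, probably because cutting is slow enough for some fusion to enter vesicles first. Your cargo and producer cell differ, so let a small pilot choose the production condition.

**2. How should you run the pilot?**

Transfect two small CHO cultures with the fusion. Give one 3 µM asunaprevir, and keep the other drug-free from transfection through purification. Transfect a third with unanchored luciferase to see how much enzyme enters EVs without CD63. Harvest at about 48 hours as a starting point, purify the EVs and count them.

Sample each fusion batch immediately and again after 24 hours at 37 °C. Blot equal particle numbers, and compare the bands at the size of free luciferase. Do not rank by total luciferase signal, which includes enzyme still attached to the membrane.

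Finally, treat aliquots with protease, with and without detergent. Enzyme inside the vesicles should survive protease alone and be digested when detergent is present.

**3. How do the results determine the large preparation?**

Free luciferase per particle decides it. If both batches have too little and you can reclone, try a Synechocystis DnaB mini-intein carrying C1A and S155D, which loads more free cargo than TimeSTAMP when joining CD63 to Cre.

Otherwise, scale up the better condition. Use asunaprevir only if the treated batch wins, and retain the warm incubation only if it strengthens the free band. If neither happens, produce without the drug and take the purified EVs straight to the leakage assay.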